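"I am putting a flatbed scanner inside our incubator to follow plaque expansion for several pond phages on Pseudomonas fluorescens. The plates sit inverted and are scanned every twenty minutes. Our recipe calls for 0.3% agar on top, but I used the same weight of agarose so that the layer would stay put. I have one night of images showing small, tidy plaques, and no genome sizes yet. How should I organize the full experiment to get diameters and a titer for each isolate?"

The detail that stands out is your gram-for-gram swap to agarose. The firmness that holds your layer in place probably also restrains the phages. At that percentage, plaques can be half as wide as in agar, or smaller, and counts can drop as well. Stiffening ordinary agar to 0.5–0.75% is no solution, since that can depress titers severalfold.

The support for this is narrow, resting on one phage and host, and the mechanism is an inference. Check each isolate as follows.

1. Return to bacteriological agar at 3 g per liter of broth, above a 1.5% agar base. Prepare 0.2% and 0.5% versions too.
2. Make one dilution series and plate it in all three overlays, in duplicate. Do this in three independent trials, with identical host density, incubation and overlay volume. Use 10 mL if you can, since thinner layers may act differently.
3. If an isolate might be a jumbo phage, with a genome above 200 kb, add agarose at about 0.15%. That very dilute gel has been useful for such phages.
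4. Let the plates set on a level bench for 30 minutes at about 20 °C, and longer for 0.2%. Arrange to scan them lid-up if the layer could slip.
5. Include a ruler in the image, and measure only isolated plaques.
6. Calculate PFU/mL = plaques ÷ (mL plated × dilution), entering the dilution as a fraction such as 10⁻⁷.
7. Compare log titers and locate the plateau, where further softening adds no plaques. This is your best recovery under these conditions, although some infectious particles may still go undetected.
8. Choose the softest overlay on that plateau that sets dependably and keeps plaques separate. Usually 0.3% will serve. Because size matters to you, consider 0.2% with fewer plaques per plate.

Use that recipe throughout, and do not pool the new measurements with your first night's images.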